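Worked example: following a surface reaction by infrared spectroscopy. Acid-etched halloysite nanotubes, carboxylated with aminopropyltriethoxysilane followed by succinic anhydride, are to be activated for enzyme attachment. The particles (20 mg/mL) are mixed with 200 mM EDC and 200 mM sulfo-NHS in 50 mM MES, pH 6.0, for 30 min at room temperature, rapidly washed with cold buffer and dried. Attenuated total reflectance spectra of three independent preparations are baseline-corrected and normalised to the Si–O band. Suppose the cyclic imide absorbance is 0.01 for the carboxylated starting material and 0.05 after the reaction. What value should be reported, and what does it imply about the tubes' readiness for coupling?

Your surface carboxyls first react with EDC, then either hydrolyse back, rearrange to N-acylurea or become sulfo-NHS esters. Abundant sulfo-NHS at pH 6 favours the ester. The succinamic acid linker can also close into an unreactive succinimide that absorbs in the same region, but that is favoured by base or heat and should be a minor route over 30 minutes here.

At the wash, free sulfo-NHS could stay in the pores and mimic activation. It would have to supply most of the increase to change your reading. However, it is very water-soluble, is repelled by the negatively charged surface and diffuses out of such short tubes quickly, so a dominant residue is unlikely. EDC and its urea have no cyclic imide. You can confirm the ester from its bands near 1780 and 1815 cm⁻¹ alongside the strong one near 1740 cm⁻¹.

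Some ester may hydrolyse during washing and drying, which would lower the signal, while Si–O normalisation corrects for the amount of clay sampled.

Report a net increase of 0.04 in normalised imide absorbance, from 0.01 to 0.05. This supports sulfo-NHS ester formation and readiness for coupling, though it doesn't give a percentage of carboxyls activated. Add your enzyme promptly to freshly washed tubes in amine-free buffer.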